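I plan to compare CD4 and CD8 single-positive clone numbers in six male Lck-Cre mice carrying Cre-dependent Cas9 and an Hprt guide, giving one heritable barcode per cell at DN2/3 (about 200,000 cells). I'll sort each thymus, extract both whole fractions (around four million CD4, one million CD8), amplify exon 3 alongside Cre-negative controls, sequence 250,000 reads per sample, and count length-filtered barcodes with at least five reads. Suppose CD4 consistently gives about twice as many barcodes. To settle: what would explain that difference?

Could CD4 yield more barcodes simply because four times as many cells go in? That would matter if I took unequal subsamples or sequenced CD4 more deeply. Here both fractions are extracted whole and get equal reads, so five reads means the same frequency in each, 1 in 50,000. That is roughly 80 CD4 cells or 20 CD8 cells, which gives a small CD4 clone no detection advantage. Both samples also hold more cells than reads. If they contained the same barcodes in the same proportions, I would get similar counts, so fuller sampling is a poor explanation for a twofold gap.

Independent cells can acquire the same scar, and rare scars miss the cutoff, so the counts are an index of clone number and the ratio is approximate. Because labelling precedes lineage choice, one precursor can also appear in both fractions.

The difference would be explained by a broader clonal base for CD4: more DN2/3 precursors contribute detectably to it, while CD8 output is concentrated in fewer clones.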